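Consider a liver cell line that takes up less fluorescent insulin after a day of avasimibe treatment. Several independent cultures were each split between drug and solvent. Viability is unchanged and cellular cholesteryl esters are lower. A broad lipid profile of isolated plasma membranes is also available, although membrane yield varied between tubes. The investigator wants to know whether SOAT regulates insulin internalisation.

A quick verdict for SOAT would overlook that esters fall whichever of the drug's actions changes uptake. Avasimibe also suppresses glucosylceramide synthase (GCS) in activated human CD4+ T cells. That evidence is slim, so liver cells need their own test.

GCS consumes ceramide, C, and supplies the hexosylceramide pool, H. Inhibition therefore lowers H and may raise C. A tube with membrane recovery r yields the measurements rH and rC, whose quotient is free of r. Dividing by the paired control removes the culture's baseline:

R = (H/C with drug) / (H/C with solvent).

An R consistently below one suggests a GCS block, with the inhibitor D-PDMP providing a benchmark.

Yet R cannot say what changed uptake. Two candidate causes require two separate interventions, and these matter most. Measure uptake with pactimibe, matched to avasimibe for ester depletion, and with eliglustat or GCS knockout, since D-PDMP has other targets. Reproduction by pactimibe alone, with sphingolipids unaltered, favours SOAT. Reproduction by selective GCS loss alone favours GCS. If both work, each may contribute.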